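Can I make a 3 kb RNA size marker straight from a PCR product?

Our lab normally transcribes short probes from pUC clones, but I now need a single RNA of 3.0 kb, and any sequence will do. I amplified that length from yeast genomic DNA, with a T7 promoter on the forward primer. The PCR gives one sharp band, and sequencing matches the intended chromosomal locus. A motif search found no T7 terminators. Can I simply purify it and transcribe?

Yes, ordinary run-off transcription is the right approach.

The time to worry about using arbitrary DNA for length is when it comes from a plasmid backbone. A pUC-type replication origin in the transcribed region can halt around half of the T7 polymerases, even when a motif search finds nothing, and PCR would copy that problem along with the sequence. You amplified a yeast chromosomal locus, so there is no pUC origin in your template and nothing to design around.

Proceed as follows.

1. Check in your sequence that the primer supplies the only T7 promoter and that it points into the amplicon. Count from the transcription start to the far end to get the marker's expected length.
2. Purify the PCR product on a column to remove primers, enzyme and salts. Elute it in RNase-free water and measure its concentration.
3. Assemble one small transcription reaction, using the template amount and incubation time that your kit recommends for PCR products.
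4. Digest the template with RNase-free DNase, so that leftover DNA cannot be mistaken for an RNA band, and clean up the RNA.
5. Heat a sample in denaturing loading buffer and run it on a denaturing agarose gel with a commercial RNA ladder. Load modestly, since an overloaded lane distorts the apparent size.
6. If you get one sharp band at 3.0 kb, scale up under the same conditions, check the larger batch, and store it frozen in aliquots.

The small trial is worth doing for any DNA you have not transcribed before, because a sequence search cannot exclude every stop. If that lane is clean, you need neither further cloning nor gel purification, and the RNA is ready to use as your marker.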